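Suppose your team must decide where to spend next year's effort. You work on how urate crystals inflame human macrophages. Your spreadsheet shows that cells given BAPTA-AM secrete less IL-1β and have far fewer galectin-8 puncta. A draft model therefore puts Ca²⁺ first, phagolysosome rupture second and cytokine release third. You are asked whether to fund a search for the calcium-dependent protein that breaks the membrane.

Those puncta arise through two events. A membrane tears and exposes its inner glycans, and then galectin-8 gathers there from the cytosol. Your spreadsheet records only cases where both happened. Although the sugar binding needs no calcium, the gathering can require Ca²⁺ leaking locally from the compartment. So BAPTA-AM might empty that column with every tear still present, and no background subtraction will bring them back.

Before you spend the money, test the first arrow with galectin-3, which still reaches damaged membranes under chelation.

Set up six conditions: vehicle, BAPTA-AM and the same concentration of the slower EGTA-AM, each with and without crystals. Pilot the exposure until galectin-3 responds clearly in vehicle cells without saturating. Stain both galectins and an organelle marker in the same cells. Find objects in each channel on its own, and tally those with either galectin alone and those with both.

Now count everything positive for galectin-3, per cell, or as a fraction of compartments if their numbers differ. Subtract the crystal-free mean from the crystal-treated mean in each arm. Compare those differences, paired by independent experiment. Keep galectin-8 out of that score, and ask separately what fraction of the galectin-3 compartments recruited it.

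What would you decide? If galectin-3 is steady or higher, extensive damage persists, and your reason for the search has gone. Calcium may act after rupture or on a parallel route to the cytokine. If both galectins drop, confirm that preloaded dextran stays inside before you approve the project. You also need dextran to judge small lesions, which galectin-3 can overlook.

Bear in mind that this behaviour is known from bacterially damaged phagosomes, its mechanism is unsettled, and chelators can have off-target effects. For urate crystals, your double staining is the check.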